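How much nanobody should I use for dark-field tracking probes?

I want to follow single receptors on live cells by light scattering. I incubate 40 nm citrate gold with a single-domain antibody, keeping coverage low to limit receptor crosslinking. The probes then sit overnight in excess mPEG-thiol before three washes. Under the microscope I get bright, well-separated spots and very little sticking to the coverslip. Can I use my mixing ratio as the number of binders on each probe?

No, because those probes may carry almost none. A night in excess thiol followed by washing can remove adsorbed protein to below detection, probably by competition for the gold. Going on first at low coverage does not ensure survival, and empty probes scatter just as brightly.

Tether the nanobody through sulfur, which should preserve around half of what you add. Treat it with a 20-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (HEPES-buffered saline, pH 8.6, 4 °C, overnight). Give it two hours with bare gold in the cold, at an input that causes no aggregation, then backfill and wash as before.

To count binders, release them with DTT, heat in SDS for 15 minutes at 95 °C, and spin out the gold. Quantify on a fluorescently stained gel against PEGylated and plain standards. Divide moles of nanobody by moles of particles, using an extinction coefficient appropriate to 40 nm gold.

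Not everyone sees this loss, so put your current probes on the same gel to find out.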